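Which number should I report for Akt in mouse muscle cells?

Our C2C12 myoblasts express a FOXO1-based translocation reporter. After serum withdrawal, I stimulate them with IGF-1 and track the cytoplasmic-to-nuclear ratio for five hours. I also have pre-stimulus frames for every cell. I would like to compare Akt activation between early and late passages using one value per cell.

The usual choice is the initial peak, but it may include export unrelated to Akt. In starved MCF10A cells given EGF plus insulin, this readout becomes specific only after about an hour. Your myoblasts need their own boundary.

In both passage groups, stimulate after pretreatment with vehicle or each of two distinct Akt inhibitors. A brief rise under inhibitor need not mean drug failure. Divide each inhibitor's median change from baseline by the vehicle's, and find when both fractions stay near zero. Report each cell's median over a common window after that, minus its baseline.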